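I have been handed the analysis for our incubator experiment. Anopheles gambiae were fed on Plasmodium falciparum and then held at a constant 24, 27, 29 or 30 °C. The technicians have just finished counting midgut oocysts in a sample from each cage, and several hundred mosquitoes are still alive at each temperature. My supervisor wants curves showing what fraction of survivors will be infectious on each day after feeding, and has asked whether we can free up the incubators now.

We need to keep those cages. Oocyst prevalence tells me how many infections established, but heat damage continues after that. In this laboratory pairing, nearly all oocyst-positive mosquitoes develop gland sporozoites at moderate temperatures. Above 28 °C that share collapses, to roughly one in seven at 30 °C. Using oocysts alone could make my hottest curve about sevenfold too high, so conversion needs its own estimate.

1. I will write the infectious fraction as p(t) = O × C × F(t). O is oocyst prevalence, C is the probability that an oocyst-positive mosquito ever becomes gland-positive, and F(t) is the fraction of successful infections completed by day t. Mortality stays separate.

2. We will dissect glands from 10–60 mosquitoes daily at each temperature until prevalence plateaus, taking the largest samples at 29 and 30 °C. At 30 °C, development should be mostly finished by about day 11, so we must sample beyond that.

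3. I will fit oocyst counts and gland results jointly, treating gland positives as binomial with probability p(t). For timing, I will use F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k]. Here μ and k are the mean and dispersion parameters of the zero-truncated negative binomial oocyst loads, and G is the cumulative gamma distribution of development times.

4. I will fit each temperature alone before choosing pooled curves, perhaps separate logit-quadratics for O and C.

5. I will check fitted C against plateau gland prevalence divided by oocyst prevalence. Low prevalence that is still climbing means delay, while a low plateau means failed conversion.

If we lose a cage, I can borrow C for the same pairing and temperature, propagating uncertainty in both O and C. The evidence at 30 °C is thin, though, so I prefer our own dissections. Either way, my curves will describe sporozoite presence, which does not establish transmission per bite.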